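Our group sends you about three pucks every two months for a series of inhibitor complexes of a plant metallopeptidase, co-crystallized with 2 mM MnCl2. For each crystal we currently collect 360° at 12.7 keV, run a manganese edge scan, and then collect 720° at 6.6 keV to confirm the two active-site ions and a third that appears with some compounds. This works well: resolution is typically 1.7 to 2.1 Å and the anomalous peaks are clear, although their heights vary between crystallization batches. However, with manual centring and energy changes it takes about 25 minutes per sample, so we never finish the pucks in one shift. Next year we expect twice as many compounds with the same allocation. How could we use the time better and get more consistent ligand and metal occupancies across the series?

I would collect only the 12.7 keV dataset for most crystals, using automated centring and queued collection. At roughly 3 to 5 minutes each, 96 samples should take 5 to 8 hours. Manganese still gives about 1.3 electrons of anomalous signal there, often enough to locate established sites. Test this by reprocessing existing datasets with Friedel mates separate and comparing them with your 6.6 keV maps.

Run one edge scan per batch at most, since it also detects manganese in the solvent, and record an emission spectrum at 12.7 keV to list other metals. Reserve 6.6 keV for new or ambiguous third sites, grouped after a single energy change, and check whether 360° suffices by truncating old data.

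Clear manganese peaks do not exclude a mixture. Stray zinc generally binds more tightly and might contribute to your batch variation. On one crystal each from a strong and a weak batch, with the third site filled, collect low-dose data at 6.50 and 6.60 keV (manganese), 9.60 and 9.70 keV (zinc), and across the edge of any other metal detected. A site whose peak jumps across two edges is mixed.

For consistency, use fresh MnCl2 from a water stock, fix the pH, DMSO concentration and incubation time, and include both metal and inhibitor in the cryoprotectant, because either can wash out quickly. Start with 1 to 2 mM inhibitor where solubility allows. A one-off comparison of 2, 5 and 10 mM manganese will show whether the sites are saturated, although higher concentrations may populate incidental ones.

Peak heights also reflect data quality, so compare refined occupancies, or normalize to methionine sulfur peaks at 6.6 keV, before blaming a batch. Including one reference complex in every shipment will reveal real drift.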